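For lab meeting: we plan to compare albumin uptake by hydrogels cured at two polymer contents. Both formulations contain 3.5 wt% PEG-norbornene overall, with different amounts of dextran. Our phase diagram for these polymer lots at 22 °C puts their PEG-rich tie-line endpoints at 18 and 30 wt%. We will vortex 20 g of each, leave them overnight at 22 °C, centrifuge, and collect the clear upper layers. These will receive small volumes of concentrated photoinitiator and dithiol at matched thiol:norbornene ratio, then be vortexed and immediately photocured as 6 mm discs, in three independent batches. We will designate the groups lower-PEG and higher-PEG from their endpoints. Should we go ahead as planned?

Albumin uptake reflects the space accessible within a gel and the protein's affinity for it. Attributing a difference to polymer content therefore requires that the discs really differ in PEG, without some unrelated feature producing the same effect.

The identical overall 3.5 wt% might suggest identical gels, but only the upper phases are cured, and their compositions are set by the tie-line endpoints. More dextran draws more water from the PEG phase, giving 18 and 30 wt% for these lots at the working temperature. The dextran-rich phase is denser, so the upper layer is the correct one.

Yield follows from mass balance. Each 20 g mixture contains 0.7 g of PEG, allowing at most about 3.9 g and 2.3 g of upper phase. A 6 mm disc, assuming 1 mm thickness, takes about 30 µl, so even substantial losses leave enough for dozens.

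Entrained dextran droplets could create pores that take up albumin and mimic a looser network. Overnight settling, centrifugation and collection of clear layers address this, and the second vortexing occurs after the bulk dextran phase has been left behind. Some dextran remains dissolved, but ordinarily very little at such high PEG concentrations, leaving little material to form new domains during a rapid cure.

The reagents dilute each layer slightly, but small additions cannot close a gap of 12 percentage points. Matching the thiol:norbornene ratio keeps stoichiometry comparable, and thiol-norbornene curing is fairly insensitive to oxygen. The resulting differences in crosslink density and swelling are consequences of polymer content at cure, and so belong to the intended comparison. The labels claim only an ordering, which holds even if the exact concentrations shift a little, and three independent batches capture preparation variability.

There is little risk that the groups will be mislabeled or materially confounded by this preparation, and the experiment should go ahead as planned.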